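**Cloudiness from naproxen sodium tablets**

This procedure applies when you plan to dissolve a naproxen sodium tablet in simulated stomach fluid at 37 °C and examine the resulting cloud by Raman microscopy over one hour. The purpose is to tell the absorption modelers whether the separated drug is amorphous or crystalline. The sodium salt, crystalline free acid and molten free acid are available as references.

1. Record all three references over the full range, including 2850–3100 cm⁻¹. One band is insufficient, because an unreferenced crystal can share it with the melt. Dried (S)-ibuprofen precipitate does so, and naproxen cannot be assumed exempt.
2. Withdraw wet aliquots at first clouding, 20 minutes and one hour. Sample the cloud, any tablet halo and the sediment separately, since form can vary with time and place.
3. Compare each particle's complete spectrum with the references. Peaks that are sharper than the melt's, or absent from it, can reveal crystals that a marker misses.
4. Rotate the same particles between crossed polarizers. Include round ones, because particles resembling droplets can contain crystals.
5. If a melt-like marker accompanies birefringence or those spectral differences, stop using it. Confirm by powder diffraction, which detects order directly.
6. Tell the modelers that a fraction is amorphous, stating medium and time, only if it fully matches the melt and shows no order. Enter fractions supported only by shape and one band as unassigned.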